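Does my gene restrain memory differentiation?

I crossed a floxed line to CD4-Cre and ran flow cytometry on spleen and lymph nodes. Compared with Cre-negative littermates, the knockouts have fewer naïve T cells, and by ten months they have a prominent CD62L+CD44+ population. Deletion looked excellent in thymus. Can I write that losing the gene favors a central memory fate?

Genotype sorted naïve, CD62L−CD44+ and CD62L+CD44+ cells first, using PCR that distinguishes floxed from deleted alleles. Include both CD4 and CD8 lineages, from young and old mice, even where CD44-high frequencies look normal. CD4-Cre misses under 1% of thymocytes, but when mutants dwindle, those escapees can expand, turn CD44-high and fill a whole subset. Your thymus result cannot exclude this. If the population retains the gene, report mutant cell loss with outgrowth of undeleted cells, which says nothing about mutants becoming memory cells. If it is fully deleted, altered differentiation remains plausible.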